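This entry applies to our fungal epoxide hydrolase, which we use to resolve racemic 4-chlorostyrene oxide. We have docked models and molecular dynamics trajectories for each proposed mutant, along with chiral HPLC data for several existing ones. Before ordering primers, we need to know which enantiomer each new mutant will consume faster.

Counting attack-ready frames could name the wrong enantiomer, because the aryl ring's clashes and conjugation develop near the transition state, which longer simulations still cannot reach.

1. Cut a 300–350 atom active-site cluster, so that the pocket walls are represented.
2. Optimize both enantiomers' transition states by density functional theory, trying both carbons because either may react.
3. Compare their lowest energies, since the lower predicts the faster enantiomer if ring opening controls selectivity.
4. Confirm that known mutants of both preferences come out correctly, because evidence for this approach is thin.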